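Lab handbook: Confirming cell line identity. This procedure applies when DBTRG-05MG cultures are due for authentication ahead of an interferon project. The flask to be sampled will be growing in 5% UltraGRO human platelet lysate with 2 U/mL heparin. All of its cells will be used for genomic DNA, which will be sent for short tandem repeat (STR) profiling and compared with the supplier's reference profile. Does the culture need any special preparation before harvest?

No special preparation is needed. This medium raises STAT1, STAT2 and IRF3 phosphorylation in unstimulated DBTRG-05MG cells, which matters when they serve as the baseline in an interferon assay. Such assays belong in 10% fetal bovine serum. This flask supplies only DNA, and interferon signalling does not alter the repeat lengths that identify a line.

1. Leave the cells in their usual medium until harvest, because passaging them in serum would add time without changing the profile.
2. Handle the flask on its own and label the tube with the line, passage and date, to prevent mix-ups and cross-contamination.
3. Wash the cells with phosphate-buffered saline and pellet them. This routine wash removes residual medium, including heparin, which can inhibit PCR.
4. Extract the DNA and measure its concentration and purity, so that the sample meets the profiling service's requirements.
5. Submit the DNA and compare the returned alleles with the supplier's profile. If they meet the usual match criteria, record the line as authenticated.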